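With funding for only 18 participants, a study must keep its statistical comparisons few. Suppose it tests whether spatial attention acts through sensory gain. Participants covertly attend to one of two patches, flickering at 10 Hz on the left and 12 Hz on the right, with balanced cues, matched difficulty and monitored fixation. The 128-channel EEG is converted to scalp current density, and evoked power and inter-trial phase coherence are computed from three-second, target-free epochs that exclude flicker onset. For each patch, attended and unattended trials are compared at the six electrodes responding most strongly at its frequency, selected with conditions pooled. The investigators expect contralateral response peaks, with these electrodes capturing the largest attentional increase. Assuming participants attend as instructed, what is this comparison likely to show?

Each patch is compared with itself, at the same frequency and electrodes, so differences between 10 and 12 Hz or between hemispheres shouldn't masquerade as attention. Fixation and difficulty are covered, targets and onsets are excluded, and pooled selection with balanced cues doesn't favour either condition. If attention amplifies the response, evoked power should rise.

But both frequencies sit in the alpha band, and spontaneous alpha falls opposite the attended side. Could that reverse the result? It could for total power, but evoked power averages the waveforms first, so activity with random phase shrinks roughly in proportion to the number of trials. The remainder would work slightly against an increase. Phase coherence is less protected, because it depends on the driven signal relative to the background. Less alpha on attended trials could raise coherence with no change in the driven response, so it wouldn't independently confirm gain.

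Now, are those six electrodes equally good at seeing the response and its modulation? Picking the strongest response finds the largest increase if attention scales every contributing source by the same factor. Yet flicker drives several visual areas. Early cortex tends to respond strongly and be modulated modestly, whereas later, more lateral areas can respond less but be modulated much more. For illustration, an amplitude of ten rising by 5% gains about ten units of power, while an amplitude of four rising by 50% gains twenty. Scalp current density sharpens the spatial separation, and six electrodes out of 128 cover little scalp, so they could sit on the response peak and miss much of the change. With 18 people, a weak result there wouldn't rule out gain.

So I'd expect contralateral response peaks and probably a modest attentional increase in evoked power and coherence, but the largest increase may well lie outside the selected electrodes, plausibly more laterally. I'd keep the planned comparison as a test of gain at the response peak, and plot the attended-minus-unattended scalp map descriptively, which costs no extra test.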